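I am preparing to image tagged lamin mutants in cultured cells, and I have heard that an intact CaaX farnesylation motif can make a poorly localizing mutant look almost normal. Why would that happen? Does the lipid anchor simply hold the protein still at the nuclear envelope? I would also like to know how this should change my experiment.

The effect is real, but its mechanism is unsettled. In human cells, a GFP-tagged fly B-type lamin with a phosphomimetic beside its localization signal is mainly nuclear with CaaX and mostly cytoplasmic without it. Wild type reaches the nucleus either way. Compensation is incomplete, so expect weaker rim targeting and cytoplasmic signal in a fifth or more of cells with the intact mutant.

Immobilization by the anchor is only a possibility. The intact mutant reportedly has normal mobility in fly cells, while the unfarnesylated mutant partly recovers from bleaching in human cells and its wild type does not. That probably reflects weaker assembly. But the mutant's two forms might differ because the hosts differ, or because cytoplasmic protein has no lamina to join.

Express wild type and every mutant, with and without working CaaX, in one cell line. Score cytoplasmic as well as rim signal against the matching wild type at similar expression, and compare bleaching only within like compartments. This reveals masking without separating import from retention. Keep both backgrounds wherever the gap appears only, or is much larger, without CaaX, and otherwise proceed with the intact protein.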